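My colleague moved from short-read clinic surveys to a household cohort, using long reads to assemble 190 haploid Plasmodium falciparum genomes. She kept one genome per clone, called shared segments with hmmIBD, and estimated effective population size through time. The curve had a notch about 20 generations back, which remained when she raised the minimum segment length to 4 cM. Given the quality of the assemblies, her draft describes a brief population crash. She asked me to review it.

Better assemblies do not establish a crash. IBDNe can produce this notch from perfectly called segments, partly because of those whose common ancestor lived less than 1.5 generations ago. Households can readily yield sibling parasites, which survive clone removal. Their long segments also pass a 4 cM cutoff, so neither of her precautions tests this explanation. I recommend the following revision.

1. Keep hmmIBD and return to 2 cM, since the higher cutoff can widen intervals or pull older estimates downward. Any replacement caller needs its marker-density thresholds grid-searched in simulations for low, balanced false positive and false negative rates.

2. Simulate a smooth history with the cohort's sample size, recombination rate and marker density, saving the genealogies.

3. Find the true segments younger than 1.5 generations. Remove them from the true set, and remove called segments that overlap them in the same genome pair. Run IBDNe on both sets before and after. Expect a much shallower notch. Improvement in the true set implicates relatives, while differences between true and called sets reflect calling error.

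4. In the cohort, where ages cannot be read off, divide each pair's total shared length by the map length. Siblings often share a quarter to half. Drop one member of each pair above a threshold, trying values such as 0.5, 0.35 and 0.2, and refit each time. Apply the same pruning to the simulations, because this proxy is unvalidated and overpruning can inflate recent size.

5. Present the broad trajectory, describing the notch as a possible effect of close relatives. A crash remains possible, but claiming one requires independent support.

Relatives are only a partial explanation, with no established correction factor. The support comes from limited simulations that omit genotyping error and life-cycle inbreeding, and other groups report mixed results. She should use step 3 to check whether it applies to her cohort.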